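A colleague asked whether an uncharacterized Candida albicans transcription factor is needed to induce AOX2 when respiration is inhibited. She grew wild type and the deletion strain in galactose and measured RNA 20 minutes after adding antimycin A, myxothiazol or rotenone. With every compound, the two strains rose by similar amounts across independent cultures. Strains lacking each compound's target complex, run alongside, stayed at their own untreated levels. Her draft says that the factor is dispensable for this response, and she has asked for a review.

Accept her conclusion and report the comparison as she ran it. A preserved response in a mutant becomes misleading when the compound also activates the gene by a route unrelated to its known target. Cyanide does this at AOX2 through Zcf2, so even a strain missing an important respiratory relay can look almost normal.

Her experiment gives no sign of such a route. Unrelated inhibitors agree, and they stop inducing the gene when their target complexes are absent. The induction she measured can therefore be attributed to respiratory inhibition. Galactose and the early sampling time also suit this response.

For the figure, she should subtract each strain's untreated value from its treated value on a linear scale, then divide the mutant's increase by the wild type's. She can show that ratio for each inhibitor with the variation between cultures. Values near one support the statement that the factor is not required under these conditions.

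She has no reason to build a ZCF2 double mutant or add further compounds before writing it up.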